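It seems safe to grow yeast in rich medium when both of its plasmids carry indispensable halves of one gene. But if the halves overlap, intact protein can reappear by morning. Cells that stitch the gene together probably outpace their sickly relatives, and the strain looks healthier than it should.

It seems equally safe to credit a deletion when it lets a heat-sensitive mutant grow. Yet separate isolates may all have recovered the unstable protein, possibly through selected compensating mutations. In both cases growth is taken as proof of a genotype, although it can favour cells that have slipped their burden.

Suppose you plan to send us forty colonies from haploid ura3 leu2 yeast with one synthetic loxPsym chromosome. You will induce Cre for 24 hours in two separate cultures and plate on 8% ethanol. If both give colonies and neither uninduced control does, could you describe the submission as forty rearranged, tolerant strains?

You would be inferring a harmful alteration from survival, when avoiding harm is itself a good way to survive. Recombination imposes the cost here, as the split or unstable protein does above. Cells with inactive or mutated Cre probably benefit, like the recovered yeast. Both cultures face that pressure, so their agreement adds little, and you could credit rearrangement for tolerance in strains that have none.

Call them candidates, and expect very roughly ten to sixteen to be rearranged. Blank controls establish only that the treatment was needed. Why unrearranged cells should need it remains unknown, and neither comparison explains it.

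We recommend installing a Ura+ to Leu+ inversion reporter with wild-type loxP sites, then leaving leucine out of the ethanol plates to demand Cre activity and tolerance together. With or without it, send randomly chosen colonies. We will run PCR across loxPsym sites to obtain the positive fraction, p, and sequence some negatives to find their rearranged fraction, q. You can then report p + (1 − p)q, along with the counts and uncertainty.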